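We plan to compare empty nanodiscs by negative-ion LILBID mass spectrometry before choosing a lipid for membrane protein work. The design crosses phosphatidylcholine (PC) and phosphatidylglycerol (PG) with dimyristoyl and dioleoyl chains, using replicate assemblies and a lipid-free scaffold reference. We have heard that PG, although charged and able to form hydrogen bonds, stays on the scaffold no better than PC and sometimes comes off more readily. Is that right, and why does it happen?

**Expected result.** Yes. As measured by peak width, PG leaves no more lipids on the scaffold than PC with matching chains. With dioleoyl chains on 12 nm discs, both leave about 20 per monomer. PC changes little with dimyristoyl chains, whereas dimyristoyl PG (DMPG) falls to roughly half the PC count.

**Explanation.** Longer or more unsaturated chains most likely help PG hold on. Perhaps the scaffold binds chiefly to tails and gains little from headgroup bonds, though that would not account for the difference between the two dimyristoyl lipids. It could instead be that negatively charged scaffold ions lose anionic lipids unless longer chains anchor them.

**Procedure.**

1. We will verify homogeneity by size exclusion and remake any batch whose spectrum shows scaffold trimers or tetramers, which signal poor assembly.
2. Discs will be measured at 30–50 µM in 50 mM ammonium acetate, pH 6.8. All will use the same scaffold, since smaller discs keep slightly fewer of either dimyristoyl lipid.
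3. We will increase the laser energy until scaffold monomers with resolved adducts appear, and use that setting throughout.
4. From full widths at half maximum on a mass scale, we will calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass.
5. Because N describes spread, we will also report centroid shift divided by lipid mass as the mean load.
6. We will compare headgroups separately within each chain type. Pooling them would blur a difference that belongs to the dimyristoyl pair.

**Decision.** These counts describe empty discs, so we will inspect the protein-loaded peaks too, and confirm activity and oligomeric state in the selected lipid. We will retain PC for proteins that need it or already resolve in it, and use DMPG for the rest.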